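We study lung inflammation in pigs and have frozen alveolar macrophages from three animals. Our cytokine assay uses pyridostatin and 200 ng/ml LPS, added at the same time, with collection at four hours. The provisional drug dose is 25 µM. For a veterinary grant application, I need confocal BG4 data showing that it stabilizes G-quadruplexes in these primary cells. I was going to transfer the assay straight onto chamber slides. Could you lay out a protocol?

Build the figure around pyridostatin versus vehicle in chambers containing no LPS. When macrophages meet LPS before or with the ligand, the extra BG4 signal can disappear, although co-treatment still inhibits cytokine induction. A direct transfer of your assay could therefore hide real activity.

1. Settle the dose by measuring viability with LPS present, across concentrations around 25 µM. A dose tolerated alone can be toxic in combination. Use the same final dose for staining and cytokines.

2. For each animal, treat unstimulated cells with that dose or matched vehicle for four hours. Give these chambers priority if cells are scarce.

3. Pilot two further conditions, LPS plus vehicle and LPS plus drug added together. Knowledge of the interaction comes from one mouse line, one ligand and one stimulus, so pig cells need their own check.

4. Fix, permeabilize and stain the chambers together with BG4 and a nuclear counterstain. Keep acquisition settings identical, outline the nuclei, and measure BG4 intensity in each.

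5. Calculate, for each animal, the drug-only mean divided by the vehicle-only mean. Treat animals as your replicates. Ratios consistently above one support stabilization.

6. Read the stimulated pair in light of that result. An increase that appears only without LPS suggests that your cells share the interaction. If neither pair shows one, examine the dose, compound and staining before drawing conclusions.

7. If the application needs raised signal in activated cells, try pyridostatin for four hours before LPS, with a vehicle pretreatment as control. Repeat the cytokine measurements on this schedule, and check γH2A.X for DNA damage if total drug exposure exceeds four hours.

With a positive result at step 5, you can state that pyridostatin stabilizes G-quadruplexes in porcine alveolar macrophages at your assay dose. Showing that they remain elevated during simultaneous treatment, or that they drive the cytokine change, would require further evidence.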